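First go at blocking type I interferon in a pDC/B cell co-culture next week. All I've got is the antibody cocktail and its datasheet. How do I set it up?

Pre-incubate the cells with the cocktail for an hour at 37°C, add your stimulus, and leave the antibodies in throughout. Use the datasheet's neutralizing dilution, plus threefold and tenfold higher concentrations, because pDCs can make enough interferon to overwhelm a standard dose. Datasheet doses are also usually set against a single addition of recombinant interferon, and continuous secretion beside the B cells may be harder to block. Check now that the cocktail matches your species, is azide-free, and covers either the receptor (IFNAR) or both IFN-alpha and IFN-beta.

Assuming human cells, start with 10,000 pDCs and 100,000 B cells in 200 µL complete RPMI per round-bottom well, in triplicate. CpG-A at 1 µM induces strong interferon with little direct B cell activation, while CpG-C stimulates both cell types.

Include unstimulated cells, stimulus alone, stimulus with matched control antibodies, and stimulated B cells without pDCs. Also treat B cells with 1,000 U/mL recombinant IFN-alpha, with and without cocktail. Order or borrow the interferon and control antibodies this week.

Check the block in spare co-culture wells at 16 to 24 hours by MX1 or IFIT1 qPCR, which should fall close to baseline. An interferon ELISA won't show whether signalling is blocked. Read B cell activation on days one to two, or plasmablasts and antibody on days six to seven, topping up the cocktail on day three.

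If it blocks recombinant interferon but not the co-culture response, use more cocktail or fewer pDCs.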